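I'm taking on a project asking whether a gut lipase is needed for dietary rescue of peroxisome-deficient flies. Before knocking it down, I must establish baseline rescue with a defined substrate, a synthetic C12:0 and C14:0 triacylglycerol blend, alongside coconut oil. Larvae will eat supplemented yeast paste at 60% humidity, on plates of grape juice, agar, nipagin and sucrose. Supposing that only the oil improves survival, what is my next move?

My instinct would be to raise the dose. But that assumes the fault lies in the part I varied, when a part I held constant could be interacting with it. If the surroundings already stress the system I'm trying to repair, a remedy's slight side effects may be enough to consume its benefit. More of the remedy could then make matters worse.

So I should count what the larvae touch as well as what I feed them. Under the paste is nipagin, which can damage mitochondria, and theirs are impaired to begin with. Together with a mildly toxic synthetic fat, it probably overloads them, though this is untested and impurities or microbes could contribute. I'd wrongly decide that these fats aren't sufficient, and lose the baseline for the whole lipase project.

The evidence is limited to one mutant, but the point is cheap to check: nipagin can eliminate rescue by purified fats while coconut oil goes on working. I'll keep the dose and pour fresh agar with and without it. Each version gets plain paste, the blend or 5% oil, with at least five groups of 25 first-instar larvae per condition and a record of microbial growth. Healthy larvae get the same diets, to expose any harm from the blend. Plain paste on nipagin-free agar will separate real rescue from mere relief of toxicity. If the blend beats that control, I'll run the knockdown on those plates, and if it doesn't, I'll move on to purity, dose and uptake.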